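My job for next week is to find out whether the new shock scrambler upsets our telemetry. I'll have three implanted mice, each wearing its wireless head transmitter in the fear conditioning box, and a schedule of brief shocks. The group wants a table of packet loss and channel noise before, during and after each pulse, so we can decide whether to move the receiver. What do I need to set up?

A head transmitter in a fear box makes me pause. Mice can settle with the device leaning on a wall or the floor, and then their freezing can't be told from rest. If I owed the group fear scores, I'd film a few animals with and without it before going further.

But my table contains packet loss and noise. A packet is equally lost whether the mouse is frightened or resting, so that filming wouldn't change my answer.

What I do need is timing. I'll feed the scrambler's trigger into the acquisition system and cut matching windows before, during and after each pulse. For each window I'll divide missing packets by expected packets and compute root-mean-square noise on the samples that arrive. I'll list clipped stretches separately so I don't mistake amplifier saturation for radio failure. A stretch with the scrambler switched off will give me a reference, and I'll note where each mouse is, since position can affect reception.

I'll use all three mice with their usual transmitters and make the standard signal measurements.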